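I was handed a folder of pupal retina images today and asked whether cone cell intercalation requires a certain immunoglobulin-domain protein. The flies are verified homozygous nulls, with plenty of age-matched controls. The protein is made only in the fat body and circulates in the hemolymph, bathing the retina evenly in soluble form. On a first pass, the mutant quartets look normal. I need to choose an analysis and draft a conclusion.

I should compare nulls with controls in the ordinary way. I would want mosaics, scored by mutant cell position, if this were an adhesion protein that each retinal cell displayed for itself, because uniform loss could then hide an effect of differences between neighbors. Here the supply comes from the fat body and reaches all the cells alike, so retinal clones would create no such difference. I'll score the images blind and compare completion fractions per animal. If they agree closely, I'll report that intercalation does not require the protein under these conditions.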